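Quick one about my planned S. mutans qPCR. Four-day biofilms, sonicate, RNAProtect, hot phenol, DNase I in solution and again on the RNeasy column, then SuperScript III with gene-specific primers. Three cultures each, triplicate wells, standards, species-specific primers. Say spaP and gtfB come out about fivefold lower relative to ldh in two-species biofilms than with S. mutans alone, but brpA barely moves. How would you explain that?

Your qPCR responds to any amplifiable template, so genomic DNA would count along with cDNA, and biofilms contain plenty of it. However, two DNase treatments should leave little behind. Residual DNA would also contribute about equal copies of each gene, pulling ratios together and usually hiding a decrease. To manufacture your result, it would have to supply around 80% of the spaP and gtfB signal in monocultures and then largely vanish from the mixed samples, which is unlikely. A weakly expressed brpA could in principle look flat because it sits on a DNA background, but no-RT wells coming up five or more cycles later would limit that contribution to about 3%.

The partner species adds RNA, so S. mutans will make up less of each mixed sample. That dilutes ldh and the targets together and cancels in the ratio, while your species-specific primers keep the partner's ldh out of the denominator. If dilution were all that had happened, all three normalised values would stay flat.

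The denominator itself could move, because ldh responds to sugar supply and growth state. But a fivefold rise in ldh would make brpA appear fivefold lower too, unless brpA happened to rise in step. Its steadiness argues against both a reference shift and a general loss of transcripts.

I would read this as a real, selective fall in spaP and gtfB transcripts in S. mutans growing with the partner. Those genes encode the P1 surface adhesin and the enzyme making mainly insoluble glucan, so the cells appear to be investing less in attachment and matrix, while expression of the regulator brpA is maintained. The cause could be signalling from the partner or altered sugar availability and pH, which these data cannot separate. Measuring insoluble glucan per S. mutans cell would show whether the change has a functional consequence.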